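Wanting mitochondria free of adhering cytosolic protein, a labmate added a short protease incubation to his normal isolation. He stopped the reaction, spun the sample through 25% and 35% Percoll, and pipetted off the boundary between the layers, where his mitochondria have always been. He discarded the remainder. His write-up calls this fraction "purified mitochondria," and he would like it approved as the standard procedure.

I would hold off on approval, because the mitochondria may have been at the bottom of the discarded tube. He assumed that removing a little protein leaves buoyancy unchanged. Yet proteinase K can make intact mitochondria dense enough to pass through 35% Percoll. The probable cause is that it cuts away light fragments of other organelles that were holding them up. His two layers start only about 0.01 g/mL apart, so a slight change is enough.

He should repeat the preparation with 2 mL of 50% Percoll beneath 2 mL of 35% and 4 mL of 25%, all isotonic, and run an undigested portion alongside. After an hour at about 42,000 g and 4 °C, he should look for the control at 25%/35% and the digest at 35%/50%. Both boundaries should be withdrawn separately through the tube wall and tested for mitochondrial and contaminant markers. A protease protection assay will show whether the deeper material is intact.

This behavior is documented in a single Acanthamoeba strain. His material may move less or not at all, so the standard procedure should follow his own comparison.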